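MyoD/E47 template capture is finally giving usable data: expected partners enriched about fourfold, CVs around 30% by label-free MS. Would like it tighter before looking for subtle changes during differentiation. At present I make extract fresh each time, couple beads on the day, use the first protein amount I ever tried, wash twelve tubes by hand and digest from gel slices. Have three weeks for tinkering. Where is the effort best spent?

Spend most of it on making one large extract batch and dropping the gel, since those are probably your biggest sources of scatter.

1. In week one, pool enough extract for the optimization, snap-freeze single-use aliquots and check one against fresh. Couple one batch of DNA beads and keep it at 4°C. Compare gel slices with on-bead digestion, using two detergent-free rinses and about 0.5 µg trypsin overnight. If streptavidin peptides dominate, elute and use SP3 cleanup.

2. In week two, titrate MyoD/E47 through the complete capture at 0.25, 0.5, 1 and 2 times your present amount, blotting for a known partner. Take the lowest amount giving near-maximal recovery, since pipetting errors matter little there and more factor can sometimes recover less partner. Extend the series if either end is best. Move washes to a plate magnet and multichannel pipette so every sample gets the same timing.

3. In week three, run six replicate captures and inject one pooled digest repeatedly. CVs of 15 to 20% are a reasonable target. If injections alone exceed about 15%, work on the chromatography or try DIA, with TMT as the fallback.

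For the differentiation experiment, prepare at least four independent extracts per stage, freeze them and process them together in randomized order. Keep some pooled extract as a reference in every batch, and include a mutant E-box control at each stage because the background will change too.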